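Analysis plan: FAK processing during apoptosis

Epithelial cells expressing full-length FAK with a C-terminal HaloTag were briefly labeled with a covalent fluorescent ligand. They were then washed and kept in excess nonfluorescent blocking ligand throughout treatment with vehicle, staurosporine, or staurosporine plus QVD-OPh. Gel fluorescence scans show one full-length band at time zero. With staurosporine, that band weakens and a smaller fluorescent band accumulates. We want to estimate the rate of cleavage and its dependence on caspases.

We will calculate the cleaved fraction in each lane as S/(S + F), where S and F are the background-subtracted, unsaturated fluorescence signals of the small and full-length bands. Each labeled molecule carries one dye, so no size correction is needed.

This ratio would mislead if the small species could be newly synthesized. That concern arises on C-terminal antibody blots, where stress-induced FRNK, a separate product of the FAK gene, resembles a fragment. Here, only protein present before treatment carries dye, and that protein was full-length. Anything made later binds the nonfluorescent blocker. The small fluorescent band therefore derives from FAK, and no transcript assays or knockouts are required.

We will plot the fraction against time and estimate the slope over its early rise for each independent experiment. Slopes over the same interval will be compared with and without QVD-OPh, paired by experiment, and reported with confidence intervals. Floating and attached cells will both be included. We will also track S + F per culture, because loss of the fragment would make the fraction underestimate cleavage.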